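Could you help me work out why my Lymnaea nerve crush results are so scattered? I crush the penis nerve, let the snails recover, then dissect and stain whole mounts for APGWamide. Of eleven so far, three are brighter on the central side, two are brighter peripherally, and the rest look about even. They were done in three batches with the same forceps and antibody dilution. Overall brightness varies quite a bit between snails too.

My best bet is that the crushes are incomplete or uneven, since spared axons keep transporting peptide and hide any pileup. Check that your forceps meet against the light, then crush the full width for about 20 seconds, twice at the same spot, until you see a translucent band. Put a little carbon powder on the tips to mark it.

Next comes orientation, as an isolated nerve is easily flipped, which could explain the reversed cases. Leave the cerebral ganglion attached. Recovery time may also differ between batches, so hold it constant, starting with 24 hours at 20°C. After several days, sprouting and degeneration complicate the picture.

Measurement may be adding scatter too. Brightness differences between snails are normal, so compare within each nerve. At fixed, unsaturated settings, measure the 100 micrometers on each side of the crush, subtract background, and take the central to peripheral ratio. Also compare each side with a stretch farther away, because "even" could mean no accumulation or accumulation on both sides.

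The quickest way to sort this out is to remeasure your eleven that way, blind, then group them by batch and recovery time. Fibers running uninterrupted through the site mean a failed crush, while clustering by batch points to timing or processing. Swollen endings on both sides mean the block worked. I'd expect mainly central accumulation, since APGWamide neurons in the right cerebral anterior lobe project down this nerve, although returning vesicles can collect peripherally.

For the next run, use six to eight adults of similar size, isolated for a week to even out mating history. Add two shams and two crushed immediately before fixation, which will show what damage alone does to staining. Fix them pinned straight and stain them together. If fibers still cross the crush, tie the nerve with 10-0 nylon or cut it and compare the stumps.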